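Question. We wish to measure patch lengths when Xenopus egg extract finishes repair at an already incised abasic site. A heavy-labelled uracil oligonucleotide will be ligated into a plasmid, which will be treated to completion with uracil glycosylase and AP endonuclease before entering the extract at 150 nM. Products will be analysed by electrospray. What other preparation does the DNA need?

Model answer. Building a substrate in a tube sets its conformation, which can affect how it is processed. Ligated plasmids are relaxed, and with an intact lesion strand this hides most patches over two nucleotides in egg extract. Supercoiling reveals them, probably by changing protein assembly ahead of incision.

That difference requires both strands to be continuous when the DNA meets the proteins. Ours is cut beforehand and swivels freely at the break, so any supercoils introduced by gyrase would be gone before the assay began.

Routine preparation is therefore sufficient. Remove unsealed molecules with exonuclease after ligation, purify the circles, incise them, and confirm complete nicking on an ethidium gel. Then purify again, incubate in extract, and report the distribution as that of pre-incised DNA.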